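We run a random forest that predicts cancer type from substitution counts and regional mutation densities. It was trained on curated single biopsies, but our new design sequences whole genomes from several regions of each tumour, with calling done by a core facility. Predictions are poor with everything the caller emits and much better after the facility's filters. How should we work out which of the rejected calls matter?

A systematic miscall repeats across regions and patients, so neither extra biopsies nor a forest's voting can be trusted to cancel it. One such error may explain most of your loss. Rank trinucleotide classes by their excess in rejected calls over accepted and training calls of matching cancer type, and examine the leaders for repeat contexts. Remove each candidate's rejected calls separately, keeping the forest fixed. Divide the accuracy recovered by what full filtering recovers. Evidence across designs is sparse, so verify on held-out patients, and retain all filters for real predictions.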